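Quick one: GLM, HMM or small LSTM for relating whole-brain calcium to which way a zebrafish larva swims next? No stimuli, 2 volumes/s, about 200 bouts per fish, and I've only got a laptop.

Use the GLM, specifically ridge logistic regression for left versus right. It fits in seconds on a laptop, and 200 bouts can support a handful of predictors but are far too few for an LSTM.

- Label bouts by the initial tail bend or heading change. Set forward swims aside at first, since their direction is mostly noise.
- Reduce the activity to 10 to 20 regional averages or principal components. Include the left minus right signal from the anterior rhombencephalic turning region (ARTR), which tracks turn bias and may do most of the work.
- Average the last two or three volumes completed before bout onset. A volume straddling onset can leak the movement itself, as can centred smoothing or deconvolution.
- Cross-validate in five contiguous blocks with gaps of 10 to 20 seconds. Do scaling, PCA, cell selection and penalty tuning within the training data.
- Compare against a model using only previous turn directions and time since the last bout. Larvae tend to repeat directions and calcium lingers, so apparent prediction may just be a readout of the last turn.

Report held-out log loss and balanced accuracy, with circularly shifted labels as the null. Accuracy will be uncertain by about six or seven percentage points either way per fish, so look for a consistent gain over the history model across animals.

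If you later ask how early direction is predictable, test regularly spaced, past-only windows labelled left, right or no turn within each horizon. Stepping backwards from bouts can give a lead time that just reflects how slowly the signal changes, though states that outlast the gap between bouts may truly forecast direction.

An HMM becomes the better choice if your question is about persistent left and right states and when they switch. Fit two or three states to a few components from the whole recording, then feed the state probabilities into the GLM. Use forward filtering only, because the usual smoothed estimates see the future. I'd consider an LSTM only with many thousands of bouts pooled across fish.

Before fitting anything, plot the ARTR difference over time with left and right bouts marked. A strong effect will often be visible by eye.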